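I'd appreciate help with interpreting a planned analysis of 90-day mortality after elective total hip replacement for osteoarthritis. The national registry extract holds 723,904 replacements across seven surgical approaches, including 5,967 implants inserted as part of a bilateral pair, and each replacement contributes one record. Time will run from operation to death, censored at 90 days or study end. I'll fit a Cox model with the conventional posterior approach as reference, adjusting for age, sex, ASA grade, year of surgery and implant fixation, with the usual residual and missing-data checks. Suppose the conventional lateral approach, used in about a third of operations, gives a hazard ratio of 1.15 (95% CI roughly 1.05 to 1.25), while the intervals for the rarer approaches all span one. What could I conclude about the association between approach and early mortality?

The unit of analysis deserves a look first, because records are hips while deaths happen to people. A patient who dies after bilateral surgery contributes two events. However, 5,967 implants represent about 3,000 patients and only 0.8% of records. At a rough 90-day mortality of 0.3 to 0.4%, the extract contains around 2,500 deaths, of which about ten would be duplicates, or twenty if bilateral surgery doubled the risk. A hazard ratio of 1.15 corresponds to roughly 110 to 120 excess deaths in the lateral group. Even if every duplicate fell there, the estimate would move by only about 0.01 to 0.03, and in practice they will be spread across approaches. The effect on the standard error is negligible too.

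The other consideration is what accompanies an approach besides the incision. Cement can provoke embolism and hypotension as well as securing the implant, but fixation is already in the model. Anaesthesia, thromboprophylaxis and mobilisation also affect survival and can follow surgeon or hospital habit. Adjusting for year absorbs much of their drift over time, while age and ASA grade capture frailty only partly. An unmeasured factor that doubled mortality would need to be roughly 15 to 20 percentage points commoner in lateral cases to explain the whole result. That is a substantial imbalance, although several smaller ones could contribute, so it limits causal claims while leaving the association reportable.

The supported conclusion is that the conventional lateral approach is associated with about a 15% higher adjusted hazard of death within 90 days than the posterior approach, compatible with roughly 5 to 25%. In absolute terms, that is roughly one extra death per 2,000 operations. It does not establish that switching approach would prevent those deaths. The rarer approaches show no detectable difference, but their intervals do not demonstrate equivalence.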